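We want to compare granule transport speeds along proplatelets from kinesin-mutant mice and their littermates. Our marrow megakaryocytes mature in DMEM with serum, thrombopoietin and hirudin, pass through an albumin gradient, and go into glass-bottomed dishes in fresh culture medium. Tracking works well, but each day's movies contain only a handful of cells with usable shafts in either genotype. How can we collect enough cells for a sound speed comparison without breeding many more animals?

Your sample size depends on how many cells make proplatelets, and serum in the imaging dishes probably limits that. Extension occurs almost solely in G1, where serum deprivation appears to keep mature cells.

Continue growing both genotypes for three to four days with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Upon enrichment, wash gently without serum and move them directly into warm, serum-free DMEM, keeping thrombopoietin identical. The increase does not require the hirudin that marrow cultures ordinarily need. Survey hourly for 24 hours and track granules in beaded shafts as they appear.

One laboratory supplies the evidence, and others report mixed outcomes, so begin by dividing three or more preparations per genotype between the two media. Compare survival, absolute numbers and the percentage of all megakaryocytes bearing tubulin-rich proplatelets.

Starvation yields more, smaller tips, and you cannot assume that it leaves transport unchanged. Compare speeds within each medium, treat the mouse as the replicate, and keep some serum dishes to see whether any genotype difference persists.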